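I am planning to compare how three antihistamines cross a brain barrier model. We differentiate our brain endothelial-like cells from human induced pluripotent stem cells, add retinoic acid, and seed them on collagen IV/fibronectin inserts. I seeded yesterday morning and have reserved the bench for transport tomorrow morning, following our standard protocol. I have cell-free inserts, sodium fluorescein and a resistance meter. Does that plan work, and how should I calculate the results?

Permeability readings distinguish compounds best when the monolayer is at its tightest, and that time depends on the cells' origin. Brain endothelial-like cells made from mouse embryonic stem cells need about a week of daily feeding, so testing them at 48 hours gives inflated values. Yours are human iPSC-derived cells, which commonly peak about two days after seeding. Keep tomorrow's booking, since waiting a week could take you past their best barrier.

Before dosing, measure resistance, subtract the cell-free reading and multiply by membrane area. Use the inserts that meet your laboratory's normal acceptance value for this line.

Add each antihistamine to the upper chamber and sample the lower chamber at several times, accounting for the volume you remove. Run fluorescein as a leak marker, and put the compounds through cell-free inserts too. Take the linear accumulation rate, dQ/dt, and divide it by area and starting donor concentration to obtain Papp. Then apply 1/Pe = 1/Papp − 1/Pblank and compare the three Pe values. Your existing coating and schedule need no change.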